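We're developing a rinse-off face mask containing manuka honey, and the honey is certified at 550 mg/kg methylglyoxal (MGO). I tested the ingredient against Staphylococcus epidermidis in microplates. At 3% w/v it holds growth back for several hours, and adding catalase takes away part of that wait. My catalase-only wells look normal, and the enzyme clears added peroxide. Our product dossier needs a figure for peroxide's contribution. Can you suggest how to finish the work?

You need one more pair of treatments. Catalase can partly relieve inhibition by MGO alone, so your rescue may exaggerate peroxide's role, and neither existing control would show it.

Make artificial honey containing 550 mg/kg MGO. Run it beside your ingredient at 3% and neighbouring doses, both with and without catalase, keeping broth and sugar-only controls. Use the least catalase that clears a peroxide spike in honey. Also try an equal mass of albumin, since rescue by albumin suggests protein binding.

Read for 24 hours, because these doses mainly prolong lag. Time each well to 10% of the untreated maximum blank-corrected OD, then subtract the time for broth with the same catalase treatment. Exclude wells that never cross.

Call the honey's delay D, the hours catalase removes from it P, and the hours catalase removes from the MGO control R. Quote roughly (P − R)/D to P/D. If P does not exceed R beyond replicate error, write that peroxide's contribution was not demonstrated. The adjustment is unvalidated, so support it with direct peroxide measurements.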